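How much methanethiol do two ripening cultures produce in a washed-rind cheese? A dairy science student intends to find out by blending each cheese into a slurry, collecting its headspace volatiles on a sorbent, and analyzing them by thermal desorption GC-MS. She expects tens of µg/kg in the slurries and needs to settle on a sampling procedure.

Start with a thin-film SPME device plus a single glass-jacketed PDMS stir bar, and verify recovery in the slurry itself.

Question 1. Why not simply use a steel-cored probe?

HiSorb probes can give no methanethiol peak from mango purée spiked at hundreds of µg/kg, where the film and bar work down to about 5 µg/kg. That behavior is known for mango and is not consistent between labs, so for cheese it is a reason to test.

Question 2. How should she test it?

She should seal 3 g portions with internal standard in 20 mL vials, adding only methanethiol at 0, 10 or 100 µg/kg. Each sampler gets three vials per level and 150 minutes in the headspace at 40 °C. A probe qualifies by recovering the thiol without additional polysulfides.

Question 3. Would a missing peak show that a culture makes none?

No, because the sampler might have missed it. She should confirm spike recovery, calibrate in slurry from 5 to 100 µg/kg, and only then compare the cultures.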